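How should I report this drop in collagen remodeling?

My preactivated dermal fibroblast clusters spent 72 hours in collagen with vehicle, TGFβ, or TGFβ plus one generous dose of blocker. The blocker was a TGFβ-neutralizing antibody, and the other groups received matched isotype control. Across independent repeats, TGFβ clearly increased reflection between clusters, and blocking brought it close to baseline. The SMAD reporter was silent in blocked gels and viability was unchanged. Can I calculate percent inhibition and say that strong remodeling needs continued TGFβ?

Yes, the ordinary analysis is appropriate here.

A single generous dose is a concern with small-molecule inhibitors of the TGFβ receptor kinase. LY2109761, for instance, can reduce remodeling near 2 µM but provoke it through MEK–ERK at 20 µM, even though SMAD is silent and the cells are viable. The evidence is limited and points to an off-target action. Anyone who sees persistent remodeling with such a compound needs a titration and inhibitor-only wells before interpreting it.

Your blocker is an antibody that captures the ligand outside the cell. There is no kinase inhibitor in your gels to cause that effect, and remodeling fell as expected. You can proceed with the data you have.

1. Measure every gel in the same way, using a fixed, cell-free region between clusters and averaging reflection through the stack. Compare images with the same acquisition settings and similar cluster spacing.

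2. Within each independent repeat, average the gels in each group. Call the TGFβ plus isotype value T, the TGFβ plus neutralizing antibody value D and the vehicle plus isotype value C. You already have a clear gap between T and C, which makes the ratio meaningful.

3. Calculate percent inhibition as 100 × (T − D)/(T − C). Zero means no effect, and 100 means a return to baseline. Keep any values slightly above 100, since they can reflect noise or neutralization of TGFβ made by the cells.

4. Plot each repeat and give the mean with a confidence interval. Count independent experiments as your replicates, because fields from one gel are not independent.

5. Present the reporter and viability data alongside the images. They show that the antibody blocked signaling and that cell death does not explain the weaker remodeling.

State the antibody concentration and conclude that, under these culture conditions, preactivated fibroblasts need continued TGFβ stimulation for strong remodeling.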